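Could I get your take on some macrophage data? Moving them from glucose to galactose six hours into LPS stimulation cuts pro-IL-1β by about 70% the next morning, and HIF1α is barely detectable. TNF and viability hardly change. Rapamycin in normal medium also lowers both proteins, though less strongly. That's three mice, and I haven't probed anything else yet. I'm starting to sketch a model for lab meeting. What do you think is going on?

My working model would be that glycolysis sustains HIF1α, which drives prolonged Il1b transcription. That fits the known selectivity of HIF1α for IL-1β over TNF, although much of your TNF was probably made before the switch.

Rapamycin suggests mTORC1 supports HIF1α, but doesn't show that galactose acts through mTORC1. In activated dendritic cells, galactose sustains enough respiration to keep mTORC1 on while HIF1α is lost, though macrophages may differ. I'd draw glucose and mTORC1 as two inputs to HIF1α, with a question mark between them.

Before lab meeting, probe your lysates for pS6K, plus phospho-ACC for energy stress. If pS6K persists in galactose, that favours separate inputs. If it falls, mTORC1 may explain part of the effect. To test whether mTORC1 needs glucose, lower glucose without adding galactose.

Next, measure Il1b and Tnf mRNA, and try restoring HIF1α with DMOG in galactose. Recovery of pro-IL-1β would support the model, and Hif1a knockdown would test it more directly.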